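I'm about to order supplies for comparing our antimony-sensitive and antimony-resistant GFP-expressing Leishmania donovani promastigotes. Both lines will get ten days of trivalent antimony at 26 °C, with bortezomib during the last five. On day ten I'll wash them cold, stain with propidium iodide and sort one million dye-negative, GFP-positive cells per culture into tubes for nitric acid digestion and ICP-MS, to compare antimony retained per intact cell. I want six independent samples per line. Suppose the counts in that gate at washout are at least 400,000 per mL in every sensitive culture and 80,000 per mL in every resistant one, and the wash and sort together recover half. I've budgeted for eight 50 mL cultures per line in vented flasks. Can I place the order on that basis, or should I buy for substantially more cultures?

The resistant line sets the requirement. At 80,000 gated cells per mL, a 50 mL culture holds four million, and recovering half leaves two million, twice the target. Each sensitive culture yields at least ten million. Overall recovery would have to fall below 25% for a resistant culture to miss, and eight separately grown cultures leave two spares per line.

Heavy killing by antimony and bortezomib, or loss of GFP, might otherwise argue for more flasks, but the counts are taken in the final gate after both treatments and already include those effects. The lower count in the resistant line is surprising, but it does not alter the arithmetic. No pooling is needed, so independence is preserved.

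The counts do leave out how many dead cells accompany the wanted ones. If total density were ten million per mL, the resistant gate would be 0.8% of events, and collecting a million at 50% recovery would take up to about 3.5 hours at an assumed 20,000 events per second. That could allow antimony efflux unless the cells stay cold, but additional cultures would not shorten it.

Detection is the other way that a million cells might prove too few. Assuming a 2 mL digest and a quantification limit of 10 ng/L, each sample needs 20 pg of antimony, equivalent to about 3 µM inside cells of an assumed 50 fL. Resistant cells could retain less, but nothing stated indicates that they will, and the spare yield and a smaller digest volume together offer severalfold headroom. This does not justify buying substantially more.

The order can be placed for eight 50 mL cultures per line, with high confidence that the stated counts and recovery will supply six independent samples each. Keep the cells chilled throughout sorting, since retention could otherwise vary with time in the queue.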